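A trawler can dock, unload and leave without transmitting one position. I've been reading how software that requires a fix inside the harbour then records two trips as one long one. The general point seems to be that a rule based on how boundaries usually look overlooks the inconspicuous ones.

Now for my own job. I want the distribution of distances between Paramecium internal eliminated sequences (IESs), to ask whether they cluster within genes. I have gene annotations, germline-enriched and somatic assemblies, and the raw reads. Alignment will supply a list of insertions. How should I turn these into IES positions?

My instinct is to require one exact TA-bounded deletion per gap, but that also assumes every boundary is conspicuous, and would fail selectively where it isn't. My trips are IESs, and my harbour stop is the retained DNA between them. When that is only a few bases, the aligner reports one insertion. Unlike the merged trip, it won't survive as an outlier, since a single cut removes the spacer and fails the filter. I'd lose the very shortest distances and underestimate clustering.

I must therefore search the rejects. After the first pass, I'll test them as tandem pairs, along with sites detected only by read ends. I'll look inside each insertion for the somatic junction's two TAs and spacer, allowing spacers down to one base. Two TA-bounded parts, each at least about 26 bp, must restore the somatic sequence exactly when removed. Once spanning reads confirm a split, I'll enter both positions, and flag ambiguous splits before calculating distances.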